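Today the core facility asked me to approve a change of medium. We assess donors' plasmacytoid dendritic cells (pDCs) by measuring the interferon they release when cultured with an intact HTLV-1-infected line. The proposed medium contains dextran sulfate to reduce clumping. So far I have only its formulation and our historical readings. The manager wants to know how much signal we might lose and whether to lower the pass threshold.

I shouldn't assume a loss. Sulfated polymers can block free virions, but our stimulus carries virus in a surface matrix that probably shields it. Heparin can raise contacts and interferon in this setting, possibly by bridging matrix and pDC. Dextran sulfate is also long and charged, so lowering the threshold could let weak responders pass. The heparin evidence is slim, and I must test whether it carries over.

First, I'll confirm contact dependence using infected-cell supernatant and a 0.4 µm transwell. A soluble TLR7 agonist, with and without additive, will show whether the pDCs respond and whether the polymer changes their responsiveness.

Second, I'll mix about 20,000 cells of each type across an additive titration and measure interferon at 20–24 hours. Comparisons will stay within one donor and one infected line.

Third, I'll set up parallel low-adherence wells with fluorescent infected cells. At 4–5 hours I'll harvest gently, fix, stain for CD123 and acquire about 8,000 imaging cytometry events, inspecting the pictures for real pairs.

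Fourth, I'll calculate conjugates / (conjugates + single pDCs + single infected cells), holding the input ratio fixed.

Fifth, I'll repeat the stimulation with the virus-bearing matrix, isolated without additive or heparin, because a polymer present during extraction might loosen it. If adding dextran sulfate afterward raises interferon, cell pairing can't explain everything.

Sixth, I'll read transmission separately in our reporter T cells, since it needn't follow sensing.

Seventh, I'll include the envelope's receptor-binding domain to show that these assays can detect inhibition.

If conjugates and interferon both climb while the agonist response stays level, I'll report a probable adhesion effect. If the agonist response shifts too, the additive may be acting on the pDCs themselves. Either result means keeping the old medium or establishing a new reference range. The threshold stays where it is until I know.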